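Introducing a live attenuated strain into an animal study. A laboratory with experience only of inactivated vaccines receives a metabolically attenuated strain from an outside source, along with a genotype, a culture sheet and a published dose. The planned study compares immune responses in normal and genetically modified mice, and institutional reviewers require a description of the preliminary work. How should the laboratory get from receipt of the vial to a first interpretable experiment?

The laboratory should verify the strain and run a small dose pilot first, because a dose tolerated by normal mice may cause disease in modified ones.

1. Obtain biosafety and animal approvals covering housing, shedding, exposure response and humane endpoints, and arrange training with the supplier.

2. Expand the vial minimally and freeze master and working stocks, using a fresh working vial for each experiment.

3. Confirm purity, genotype by PCR or sequencing, and failure to grow without the required metabolite, testing at least one dose's worth of organisms. Traces in the host may still support slow growth, so titrate the metabolite, ideally alongside a related strain the modified mice tolerate. Growth at much lower concentrations is a warning, though no safe cutoff is established.

4. Rehearse dose preparation until viable counts are reproducible. Unlike inactivated material, live inocula lose potency while waiting, so fix the holding time and back-titrate each one.

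5. Pilot the published dose and a tenfold lower one in three to five mice per genotype, starting low in the modified animals. Record weight and clinical scores daily for at least four weeks, with additional mice for early and late organ burdens. If burdens rise, check recovered organisms for reversion.

6. Size the main study from the expected variability, using a dose both genotypes tolerate, sex-matched littermates, vehicle controls, randomisation and blinded readouts. An inactivated arm provides a familiar benchmark.

Give reviewers these steps with a pass criterion for each. Clearance matters most for interpretation: if the strain persists longer in modified mice, different responses may simply reflect greater antigen exposure.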